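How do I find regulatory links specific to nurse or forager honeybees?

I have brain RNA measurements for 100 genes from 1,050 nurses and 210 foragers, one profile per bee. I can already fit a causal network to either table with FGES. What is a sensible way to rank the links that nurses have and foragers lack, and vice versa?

Best answer: Your "vice versa" needs a different recipe. Run FGES on lots of resamples and count how often each link turns up.

For nurse-specific links, bootstrap 1,050 nurses and 210 foragers, then subtract the forager proportion from the nurse proportion. Some weak common links will sneak in, as they do when comparing single fits, but cutting nurses to 210 usually buries too many real ones.

For forager-specific links, do cut. Subtract the proportion in repeated 210-nurse samples, taken without replacement, from the forager bootstrap proportion. Forager power is untouched, and AUROC generally ties or beats full-size bootstrapping, although precision may not.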